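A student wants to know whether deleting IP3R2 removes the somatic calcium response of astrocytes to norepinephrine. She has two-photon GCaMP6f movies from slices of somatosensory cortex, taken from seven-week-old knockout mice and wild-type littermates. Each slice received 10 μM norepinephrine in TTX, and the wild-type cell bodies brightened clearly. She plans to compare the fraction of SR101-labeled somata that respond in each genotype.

A responder count captures a genotype effect when the deletion pushes cells below threshold. That can fail in the ventral tegmental area, where knockout somata may keep a smaller response and labs disagree about wild-type responsiveness. These slices are cortical, however, and deleting IP3R2 largely silences cortical somata. Counting therefore suits her question.

She should score each soma as responding if it exceeds its pre-drug mean by four standard deviations, divide responders by all selected somata, and compare the fractions across mice. Preparations vary, but her clear wild-type responses already supply the necessary check.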